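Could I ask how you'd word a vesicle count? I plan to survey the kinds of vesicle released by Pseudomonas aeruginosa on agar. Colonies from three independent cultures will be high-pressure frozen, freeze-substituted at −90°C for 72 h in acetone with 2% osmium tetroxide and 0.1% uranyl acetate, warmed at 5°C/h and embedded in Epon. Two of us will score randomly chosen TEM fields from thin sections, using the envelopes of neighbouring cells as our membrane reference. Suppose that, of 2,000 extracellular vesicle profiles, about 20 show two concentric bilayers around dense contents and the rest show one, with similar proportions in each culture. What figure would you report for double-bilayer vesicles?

Let's start with 20 out of 2,000, which is 1%, and ask whether the preparation could have distorted it. High-pressure freezing and freeze-substitution were developed for cells and small pieces of tissue. They rely on a sample thin enough to freeze without damaging ice, and on membranes that osmium and uranyl acetate can stabilise and stain. A thin piece of bacterial colony meets those conditions, and its vesicles are made from the same membranes as the cells beside them.

Could we nevertheless be losing an inner bilayer, or inventing one? If neighbouring cells show both inner and outer membranes clearly, selective loss in a large share of vesicles is unlikely. Grazing cuts through cells could mimic double-bilayer vesicles, and with only 20 positives, a handful would matter. However, a cell is roughly half a micrometre wide, and a cut near enough to its tip to look vesicle-sized crosses the envelope obliquely and blurs it. Two crisp concentric bilayers in a small profile are much better explained by a vesicle.

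Next we draw a section through a few spheres. Larger vesicles are cut more often, while off-centre cuts can miss an inner membrane. These biases act in opposite directions, though we cannot assume they cancel. They might shift the true particle fraction by something like twofold, as a rough estimate, but they would not make a rare class common. Reporting profiles keeps our claim to what we measured.

So we would report about 1%, worded like this: “Double-bilayer vesicles with dense contents accounted for approximately 1% of extracellular vesicle profiles in thin sections of agar-grown colonies (20 of 2,000; 95% binomial confidence interval approximately 0.6–1.5%), with similar proportions in three independent cultures.” We can treat that as a sound estimate of a small, reproducible subpopulation under these growth conditions.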